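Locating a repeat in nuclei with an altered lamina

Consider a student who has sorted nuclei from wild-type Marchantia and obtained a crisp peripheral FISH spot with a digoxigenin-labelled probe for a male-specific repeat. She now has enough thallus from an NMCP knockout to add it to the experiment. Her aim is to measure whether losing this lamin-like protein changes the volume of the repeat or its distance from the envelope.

Her success with wild type does not validate the preparation for the knockout. Routine formaldehyde fixation can leave this mutant without a signal, however abundant the repeat, so fixing harder to protect its nuclei is the wrong precaution.

She should begin again with fresh tissue of both genotypes in 0.1% formaldehyde, made by bringing 125 µL of 16% stock to 20 mL. Parallel portions go into 0.3% and 1% for the same time at the same temperature. For each, she divides the number of intact nuclei with any signal, including diffuse signal, by the number of intact nuclei examined. She then picks a single concentration that preserves DAPI outlines and gives similarly high detection in both plants.

Before measuring volumes and distances, she confirms that the wild-type spot is still compact and peripheral, and that hybridization has not changed nuclear size or shape in either genotype. Detection rates accompany the results. The pilot matters because 0.1% is only a working value, with qualitative support from one Marchantia repeat.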